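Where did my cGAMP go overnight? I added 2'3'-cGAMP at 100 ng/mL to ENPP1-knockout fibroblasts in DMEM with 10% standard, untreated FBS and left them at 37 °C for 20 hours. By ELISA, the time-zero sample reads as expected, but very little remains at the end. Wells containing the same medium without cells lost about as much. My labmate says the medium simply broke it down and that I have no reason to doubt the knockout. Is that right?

Best answer: Yes, that is the sensible reading. Ordinary FBS carries soluble ENPP1 activity, which hydrolyzes cGAMP whether or not your cells make the enzyme.

Blaming the medium can be a mistake when it is made with charcoal-stripped FBS. That serum can lack the activity, in which case most added cGAMP survives overnight unless cells supply active ENPP1. You used untreated FBS, so the exception does not apply. Your cell-free wells also show that the medium alone can account for the loss.

Analyze the plate as usual. Divide each final concentration by its time-zero concentration to get recovery, and report the values with and without cells side by side. If the final samples fall below the standard curve, rerun them at a lower dilution or report them as below the quantification limit. To confirm the cause, add an ENPP1 inhibitor to cell-free medium 30 minutes before the cGAMP and look for restored recovery.

Nothing here casts doubt on your knockout, although such a large background loss means this plate cannot validate it either.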